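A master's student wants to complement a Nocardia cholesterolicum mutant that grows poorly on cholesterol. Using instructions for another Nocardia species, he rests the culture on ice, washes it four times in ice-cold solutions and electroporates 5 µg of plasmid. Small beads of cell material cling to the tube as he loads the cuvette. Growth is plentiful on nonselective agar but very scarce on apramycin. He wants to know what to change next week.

He should wash the cells at room temperature and reserve ice for the finished suspension.

Question 1. Why should this come before adjusting the pulse?

Answer. The beads suggest aggregation, which cold washing can cause even when the instructions work within the same genus. Cells inside aggregates probably encounter less DNA and an uneven field. New pulse settings would leave those aggregates in place.

Question 2. How should he handle the next culture?

Answer. He should harvest it without icing at 2,400 × g for 10 minutes at 15 °C. Three water washes and one 10% glycerol wash follow, all at room temperature, with dispersion checked each time. He should then resuspend in 10% glycerol, chill and pulse straight away.

Question 3. Given that the evidence covers only one strain, how can he verify the benefit?

Answer. He should split independent cultures between the two temperatures, keeping final density and chilling alike, and compare microscopic clumping and colonies ÷ (µg DNA × fraction plated). Nonselective counts can mislead, since an entire aggregate produces one colony.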